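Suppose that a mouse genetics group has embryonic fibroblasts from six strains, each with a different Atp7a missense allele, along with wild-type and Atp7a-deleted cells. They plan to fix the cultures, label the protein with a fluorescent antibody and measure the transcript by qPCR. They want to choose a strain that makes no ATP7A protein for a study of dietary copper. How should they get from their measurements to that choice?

The usual approach is to pick a strain whose cells look blank, but that treats a failure to see protein as a measurement of its amount.

Consider how each reading arises. An image scores positive when antibody signal stands out from background. Cells without protein fail that test, but cells containing protein can fail too. In human patient fibroblasts, some ATP7A missense variants stain unconvincingly despite normal bands, which is reason to check in mice.

The qPCR counts a short stretch of transcript. A message that skips an exon elsewhere and yields no detectable protein can count the same as a productive one. A blank image with normal mRNA therefore fits either outcome.

Separating them requires measuring the extracted protein. Run equal amounts of lysate from each unstained strain on a Western blot beside wild-type and deleted cells, with a loading control. Wild type sets the normal intensity, and the deletion identifies the specific band.

Drop any candidate with a normal band. For weak or absent bands, sequence RT-PCR products across the mutated exon, comparing with wild type. Choose a strain whose lane matches the deletion.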